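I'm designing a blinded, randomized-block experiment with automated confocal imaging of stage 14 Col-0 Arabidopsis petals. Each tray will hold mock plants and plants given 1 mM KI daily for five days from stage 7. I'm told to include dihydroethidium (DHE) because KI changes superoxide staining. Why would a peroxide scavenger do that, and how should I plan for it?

The cause is unsettled. Repeated KI brightens DHE in these petals, although only unquantified images with that dye show it. Perhaps H2O2 normally restrains superoxide production, or prolonged KI stresses tissue or alters DHE uptake or oxidation. Labs' findings diverge, too: KI diminishes superoxide staining in pathogen-exposed or ROS-overproducing mutant roots.

Within each tray, check the direction against mock, staining separate petals with DHE and the H2O2 probe CM-H2DCFDA. Anticipate a DHE increase, cross-check it with nitroblue tetrazolium, and present both shifts without pinning phenotypes solely on peroxide.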